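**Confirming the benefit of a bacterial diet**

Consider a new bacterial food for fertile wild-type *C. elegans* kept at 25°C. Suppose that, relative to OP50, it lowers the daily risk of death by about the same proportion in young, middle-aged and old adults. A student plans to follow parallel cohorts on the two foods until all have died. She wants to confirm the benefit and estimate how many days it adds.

Choose logrank as the primary test, and record that choice before the assay begins. Score both cohorts on the same schedule, censor lost animals, and plot Kaplan-Meier curves. The test sums observed minus expected deaths in one group over all death times. The square of that sum, divided by its variance, is compared with a chi-squared distribution with one degree of freedom.

Some worm diets call for another choice. In fertile wild-type animals at 25°C, HB101 and HT115 raise mean lifespan about 15% above that on OP50, largely through fewer early deaths. Later deaths can hide that gain from logrank, so the generalized Wilcoxon test is specified beforehand.

The student's food, however, reduces risk by a similar proportion at every age. This is the condition of proportional hazards, under which logrank performs best. Late deaths carry evidence of the benefit too, and giving them less weight would sacrifice power.

She should therefore proceed with logrank and report the days gained as the difference in Kaplan-Meier means, with its confidence interval.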